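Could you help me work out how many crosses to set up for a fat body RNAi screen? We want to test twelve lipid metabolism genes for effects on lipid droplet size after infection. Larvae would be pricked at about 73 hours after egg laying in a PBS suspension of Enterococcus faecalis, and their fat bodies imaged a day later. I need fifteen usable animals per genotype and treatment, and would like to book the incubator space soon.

Larvae pricked in PBS at that age can lose gut and fat body through the wound, so the number you prick may exceed the number you can image. Settle the wounding method before sizing the crosses.

Start by trying mineral oil, which may keep the organs inside. Coat the larvae briefly in bacteria at OD600 10 in PBS, transfer them to 50 µL of oil on eight stacked parafilm sheets, and prick laterally in abdominal segment 7 or 8. Follow with ten minutes in oil on ice, then fresh food.

Have one person alternate oil and PBS until about 30 larvae have been done in each, matching needle, site and cold hold. Score extrusions and intact, clot-bearing survivors the following day. Choose oil if it gives clearly more, retain PBS if both work well, and correct depth and handling if neither does.

Then divide fifteen by the usable fraction in your chosen medium. Set up enough crosses to supply that many larvae per genotype for both septic and sterile injury, plus the unwounded controls.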